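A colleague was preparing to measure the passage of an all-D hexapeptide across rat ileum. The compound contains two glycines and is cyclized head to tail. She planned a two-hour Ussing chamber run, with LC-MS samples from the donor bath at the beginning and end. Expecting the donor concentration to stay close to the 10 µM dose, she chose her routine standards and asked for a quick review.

Her plan is reasonable. Glycine causes trouble when it sits unblocked at a chain end: having no D form, it can be clipped by mucosal peptidases, and the all-D peptide may then persist only about twice as long as the L version. Head-to-tail cyclization leaves no ends to clip, so there is no reason to impose that estimate here. She should proceed with her routine standards. Since reports on D-peptide stability are mixed, she should confirm that her final donor sample is close to the first.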